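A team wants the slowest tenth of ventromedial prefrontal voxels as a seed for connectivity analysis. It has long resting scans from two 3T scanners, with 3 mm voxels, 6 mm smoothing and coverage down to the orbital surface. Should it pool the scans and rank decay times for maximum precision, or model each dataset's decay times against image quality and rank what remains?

Selecting extremes is risky when candidates are measured unequally well. If a score responds to measurement conditions, its top ranks fill with cases measured under unusual ones. Microbiome researchers face this when scoring antibody coating from two sequenced fractions of bacteria: unequal sequencing depth can move the score, for reasons still unknown.

Here the uneven condition is temporal signal-to-noise ratio (tSNR), which falls near the sinuses on both scanners. Pooling would preserve any shared bias, and the seed might settle in the poorest voxels, yielding a connectivity map of artifacts.

In smoothed data, low tSNR can accompany longer autocorrelation, perhaps because the noise there is slow. The second route is therefore safer. Since evidence from different groups conflicts, the team should begin by plotting decay time against tSNR, calculated as the mean before denoising divided by the temporal standard deviation. It should regress out tSNR within each dataset, correlate the residual maps, and choose voxels that remain slow in both.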